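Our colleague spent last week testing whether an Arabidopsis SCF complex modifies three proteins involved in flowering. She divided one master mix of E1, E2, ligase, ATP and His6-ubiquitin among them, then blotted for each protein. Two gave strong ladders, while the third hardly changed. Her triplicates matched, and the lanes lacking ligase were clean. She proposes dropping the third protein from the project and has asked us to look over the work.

**Review.** The two positives stand, but the third protein should stay until it has been tested with untagged ubiquitin. A His6 tag on ubiquitin can hinder modification of one target and leave other targets of the same ligase alone. A shared mix, matching triplicates and strong neighboring lanes would not reveal this.

She should run the third protein and one strong substrate with equal concentrations of His6-tagged and untagged ubiquitin, holding the E2 and everything else constant. For each time course, she should measure the unsaturated, unmodified band, U, and plot 1 − U(t)/U(0).

If only the third protein improves, her comparison was biased, and all three need ranking by initial ligase-dependent rate with untagged ubiquitin. If both improve similarly, the tag or stock probably has a general defect. If neither improves, she should turn to E2 choice, folding, binding and priming modifications.

Evidence for this effect is narrow and qualitative, so only her own comparison can show whether it applies to this plant ligase.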